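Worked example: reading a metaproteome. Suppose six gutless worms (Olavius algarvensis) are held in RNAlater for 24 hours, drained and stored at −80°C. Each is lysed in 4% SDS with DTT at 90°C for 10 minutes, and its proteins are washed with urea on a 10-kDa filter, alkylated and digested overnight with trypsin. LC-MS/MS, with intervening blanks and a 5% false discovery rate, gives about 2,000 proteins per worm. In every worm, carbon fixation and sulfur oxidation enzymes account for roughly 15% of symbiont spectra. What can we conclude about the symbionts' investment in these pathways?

Spectral counts roughly track protein mass, so 15% is a large share. Could RNAlater have inflated it by retaining some proteins and losing others? The preservative is concentrated salt that precipitates proteins within the tissue, and hot SDS with DTT then dissolves soluble and membrane proteins alike. Small differences in recovery are possible, but turning a minor share into 15% would take severalfold enrichment of these enzymes, or loss of most other symbiont protein. A day's soaking of intact worms offers no plausible route to either. The symbionts therefore invest heavily and consistently in carbon fixation and sulfur oxidation, devoting roughly a seventh of their detected protein to these pathways.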